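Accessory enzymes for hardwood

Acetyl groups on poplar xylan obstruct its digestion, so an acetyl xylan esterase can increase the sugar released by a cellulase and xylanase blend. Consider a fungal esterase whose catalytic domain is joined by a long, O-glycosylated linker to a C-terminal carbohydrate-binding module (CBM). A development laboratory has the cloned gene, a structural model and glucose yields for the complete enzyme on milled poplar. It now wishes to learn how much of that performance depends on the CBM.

Above all, make two truncations, one with the linker and one without. Removing just the CBM leaves a glycosylated tail that can itself be a handicap on biomass. That loss would be credited to the missing module, whose value could appear several times too large.

1. Express the complete enzyme and both truncations in one host. End the longer truncation just before the CBM.

2. Find the catalytic domain's last helix in the model. End the shorter truncation a few residues later, ahead of the Ser/Thr-rich region. Trimming too closely can lower the melting temperature by several degrees.

3. Determine each melting temperature and hydrolyze well below the lowest. Lengthen the shortest protein if it is unstable in the assay.

4. Measure activity per mole on isolated acetylated xylan and on poplar. A stable protein that excels on the former may still do badly on the latter. Set doses in moles, since activity units would give unequal amounts of enzyme.

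5. Add each protein to a constant blend across a hundredfold dose range or more, spacing the low doses closely. Interpolate the dose D that reaches a chosen glucose yield at a set time. Repeat for several yields and estimate uncertainty, because small yield differences become large dose ratios near a plateau.

6. Calculate the net benefit of CBM and linker, N = D(bare domain)/D(complete), and the linker effect, L = D(domain with linker)/D(bare domain). A simple CBM deletion would give N × L. When L is close to one, the truncations agree. When it is clearly greater, present N first and show both.

Neither ratio isolates the CBM perfectly, because a linker may act differently once its end is free. The evidence is also limited and mixed: some linkers may be harmless or helpful, and CBM benefits can shrink at high solids. Measure both ratios under the conditions you intend to use.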